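The red dye FM4-64 reaches the vacuole, a yeast cell's digestive compartment, in half an hour during growth. As growth stops, the trip takes hours, and nobody knows why. Look at thirty minutes and dye still travelling can resemble a broken-up vacuole. A waiting time borrowed from a fast case turns an unfinished process into an apparent defect.

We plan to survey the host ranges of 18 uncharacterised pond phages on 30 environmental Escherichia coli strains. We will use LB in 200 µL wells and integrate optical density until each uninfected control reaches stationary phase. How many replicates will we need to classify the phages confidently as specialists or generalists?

Before counting replicates, notice that unfamiliar subjects face a deadline suited to quick ones. A slow responder will miss it in every repeat.

| Yeast staining | Phage survey |
|---|---|
| Thirty-minute wait | Cutoff at stationary phase |
| Slow dye delivery | Late lysis |
| Intact vacuole looks fragmented | Generalist looks like a specialist |

The cases share a timing problem, though not a mechanism. Unlike the microscopist, who picks a wait for each strain, we need one long window so that areas are comparable.

Certain Pseudomonas jumbo phages lyse cultures only after the control has plateaued. Whether these pond phages do so is a suspicion to test. Integrate every pair over 0–24 hours, then rescore with the earlier cutoff and inspect changed calls for a late fall in density. Pilot a longer run if cultures are still declining. Choose enough replicates to distinguish an infected-to-control area ratio of 0.8 from control scatter, classify host range on the 24-hour ratio, and list lysis speed separately.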